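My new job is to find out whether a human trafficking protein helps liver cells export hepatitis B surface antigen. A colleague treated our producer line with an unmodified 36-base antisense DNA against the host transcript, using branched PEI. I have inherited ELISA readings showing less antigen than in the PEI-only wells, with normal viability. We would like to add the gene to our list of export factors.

These readings arise from two possible influences: loss of the host protein, and the short DNA–PEI complex itself, which can roughly halve secreted HBsAg in healthy cells with unchanged HBeAg. Neither ingredient alone reveals that, nor does a plasmid complex. I need a non-targeting 36-mer with identical chemistry, strandedness, dose and PEI ratio. I will calculate 1 − targeting signal/control signal, check the host transcript, and repeat with another carrier. The background is documented mainly in one line, so I must measure ours before crediting this gene.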